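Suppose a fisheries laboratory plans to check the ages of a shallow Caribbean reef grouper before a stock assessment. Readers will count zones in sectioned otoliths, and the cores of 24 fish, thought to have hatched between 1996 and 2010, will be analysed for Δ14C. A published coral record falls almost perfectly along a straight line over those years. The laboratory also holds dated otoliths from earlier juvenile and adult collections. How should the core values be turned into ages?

A core records the water its fish occupied when young. During the bomb radiocarbon decline, write that local signal as L(t) = a − bt, where b is the absolute slope. A borrowed reference lying d above it follows R(t) = a + d − bt.

A core formed at time T contains a − bT. Setting this equal to R(t) gives t = T + d/b. The matched date is late, so:

Estimated age − true age ≈ −d/b.

The coral's scatter appears nowhere in this result, which is why a tight fit offers no protection. South Florida coral lies about 5‰ above north Caribbean red hind in the 1990s, enough to remove about two years of age.

Finding d requires dates that do not depend on zone counts. Analyse 8 to 10 local samples spanning 1996 to 2010, mixing age-0 otoliths with archived adult edges, each dated to its formation midpoint. Average reference minus sample, divide that mean and its confidence limits by b, and plot the differences against date.

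Keep the coral if the offset is within about a year and has no trend. Otherwise, try a local known-age series first.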